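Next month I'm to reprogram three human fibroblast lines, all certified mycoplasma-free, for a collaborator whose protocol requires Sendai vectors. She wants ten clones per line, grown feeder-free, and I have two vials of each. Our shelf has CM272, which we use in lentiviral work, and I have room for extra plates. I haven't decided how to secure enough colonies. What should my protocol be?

Contamination is the first thought with incoming lines, but these are certified clean. The real decision is whether an aid from one delivery method transfers to another that depends on sustained replication. Anything that puts cells on guard against invaders may extinguish a replicating vector, and no downstream benefit compensates for that.

Our CM272 helps the factors bind chromatin, but also induces interferon response genes. If those stop Sendai copying its RNA, there will be no factors to help, and I'll have spent half my vials.

The drug stays on the shelf. Although it about triples lentiviral yields, adding it after Sendai can mean no colonies whatever, with interferon the probable but unconfirmed reason. Treating more plates is unlikely to change that. I'll run plain Sendai and calculate how many cells to seed from its untreated efficiency. If my collaborator later relaxes the vector requirement, I can offer episomal plasmids followed by 200 nM CM272 for 48 hours.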